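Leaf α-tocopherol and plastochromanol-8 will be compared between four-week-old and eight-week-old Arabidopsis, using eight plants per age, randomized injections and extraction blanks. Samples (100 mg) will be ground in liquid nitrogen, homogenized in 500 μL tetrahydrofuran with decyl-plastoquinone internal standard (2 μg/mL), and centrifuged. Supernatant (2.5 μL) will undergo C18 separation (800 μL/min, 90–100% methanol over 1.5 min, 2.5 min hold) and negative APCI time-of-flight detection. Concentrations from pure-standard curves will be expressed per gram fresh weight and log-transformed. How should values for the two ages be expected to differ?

If this comparison came out wrong despite clean blanks and a steady internal standard, I would first suspect something in older leaves altering ionization where the analytes elute. Decyl-plastoquinone elutes elsewhere and could miss that. However, APCI is fairly resistant to matrix effects, and each injection represents only about 0.4 mg of leaf. My rough expectation is a bias of 10–20% at most, partly shared between ages, whereas hiding a doubling would require the older extracts alone to lose half their response.

I would also wonder about plastoquinol-9, which shares plastochromanol-8's formula and so cannot be distinguished by accurate mass. But its two free hydroxyls should make it elute earlier on C18, and the pure standard identifies the correct peak, so confusion is unlikely.

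Both antioxidants accumulate as leaves age and their plastoglobules enlarge. I therefore expect both to be clearly higher per gram fresh weight at eight weeks, roughly twofold to severalfold depending on lighting and senescence, with α-tocopherol remaining the more abundant. I would run the plan as it stands and report the back-transformed differences as fold increases.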